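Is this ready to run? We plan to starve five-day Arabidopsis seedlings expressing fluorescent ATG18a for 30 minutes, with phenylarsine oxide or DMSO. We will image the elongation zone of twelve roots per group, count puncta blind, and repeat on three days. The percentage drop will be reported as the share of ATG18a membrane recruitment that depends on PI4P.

**Best answer:** Look at your last sentence, which equates being attached with making a visible pattern. A pattern also depends on how the attached molecules are arranged, so it undercounts any that are arranged differently. Electron microscopists meet this with motors on microtubules: a mutant that binds well but wobbles gives a weak diffraction signal, because diffraction demands regular spacing too.

Your count demands local crowding. ATG18a thinly spread across many membranes won't rise above the background, so you would exaggerate the recruitment defect and blame too early a step.

In starved roots, this drug removes most puncta while ATG18 stays in the membrane fraction, probably on minute structures that cannot expand. Add a biochemical arm before you start, using the same line, dose and timing, plus unstarved controls. Grind roots in cold sucrose buffer without detergent, clear the debris, and pellet membranes at 137,000 × g for 20 minutes. Compare pellet ATG18a and ATG12–ATG5 with vehicle, normalized to PIP2;7, and check their totals. Separately, resolve lipidated ATG8 on a 13% gel with 6 M urea.

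Claim impaired recruitment or retention only if the proteins leave the pellet while totals hold. If they stay and lipidation falls, the block probably follows membrane association.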